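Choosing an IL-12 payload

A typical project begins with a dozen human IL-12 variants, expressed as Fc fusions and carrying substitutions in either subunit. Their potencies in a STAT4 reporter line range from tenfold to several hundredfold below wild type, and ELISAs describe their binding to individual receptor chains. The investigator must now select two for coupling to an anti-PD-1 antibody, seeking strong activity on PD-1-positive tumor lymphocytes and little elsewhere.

Selection should rest on binding to intact cells that express the complete receptor. Titrate the variants against wild type by anti-Fc flow cytometry, subtracting receptor-negative background. Advance those with severely reduced binding that still signal at high concentrations. Potency and ELISA rankings are insufficient, since a variant defective at one chain may remain tethered through the other and benefit little from an antibody. Because this explanation is inferred from few designs, confirm each selection on PD-1-positive reporters by calculating EC50(irrelevant-antibody fusion) / EC50(targeted fusion). A ratio near one indicates failed rescue.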